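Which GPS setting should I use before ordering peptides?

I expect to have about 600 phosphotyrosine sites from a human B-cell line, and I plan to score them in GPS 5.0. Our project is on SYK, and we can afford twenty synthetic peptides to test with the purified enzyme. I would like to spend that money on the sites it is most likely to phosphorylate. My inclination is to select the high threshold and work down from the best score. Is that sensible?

Yes, use the high threshold, which for tyrosine kinases is the 4% false-positive rate.

That setting causes trouble when the aim is to distinguish human tyrosine kinases from one another, as in an enrichment ranking. Their GPS 5.0 substrate sets grow more alike between 15% and 4%, so such comparisons need a run at each cutoff. You have already chosen SYK, though, and it will be the only kinase in the tube. A peptide is no less useful to you because another kinase is also predicted to accept it. Your budget is wasted by false positives, and the strict setting admits fewer of them.

Here is how to proceed.

1. Keep the sites whose phosphate is confidently localised, so that you build each peptide around the right residue.

2. Submit the corresponding human protein sequences to GPS 5.0, selecting SYK and the high threshold.

3. Match the output to your measured sites by protein and position. GPS considers tyrosines throughout each sequence, including ones you have not observed to be phosphorylated.

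4. Sort the matches by SYK score and take the best twenty. If fewer pass, you can put the spare money towards controls.

5. Design an unphosphorylated peptide around each chosen tyrosine. Where a peptide contains a second tyrosine, plan a readout that locates the phosphate, or a control with the target residue changed to phenylalanine.

6. Include a known SYK substrate and a reaction without enzyme in the assay.

In your write-up, call the shortlist predicted SYK substrates, since passing a strict cutoff does not make a site exclusive to SYK. Your experiment does not need exclusivity, so run the prediction once at 4% and order from the top of that list.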